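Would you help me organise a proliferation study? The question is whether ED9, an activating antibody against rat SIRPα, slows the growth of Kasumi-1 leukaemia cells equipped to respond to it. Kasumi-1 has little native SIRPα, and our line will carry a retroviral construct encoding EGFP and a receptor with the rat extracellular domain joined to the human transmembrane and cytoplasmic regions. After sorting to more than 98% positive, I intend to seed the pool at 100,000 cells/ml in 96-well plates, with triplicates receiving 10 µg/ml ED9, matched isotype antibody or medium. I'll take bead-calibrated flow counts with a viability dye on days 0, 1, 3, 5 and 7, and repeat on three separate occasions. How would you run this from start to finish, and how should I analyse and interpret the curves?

One thing to consider first is whether the chimera slows growth on its own, through basal signalling or the burden of expression. It might, but all three arms come from the same sorted pool, so they share that effect. It would spoil the comparison only if the cells barely grew, which your medium arm would reveal. ED9 versus isotype still measures the effect of adding the activating antibody.

Crowding could also hide a difference by day 7. However, Kasumi-1 doubles in roughly two to three days, so you should finish at around 0.5–1.1 million cells/ml. That is unlikely to impose a serious plateau, and you have earlier counts if the last interval flattens.

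I would let the sorted cells recover, confirm surface receptor expression, and seed healthy, log-phase cells at 200 µl per well in their usual medium. Prepare separate wells for each harvest, fill the perimeter with sterile buffer, and use azide-free, low-endotoxin antibodies. Empty-vector cells with and without ED9 make a useful check of receptor dependence. If feeding is needed, treat all arms alike and maintain the antibody concentration. At each harvest, resuspend the whole well thoroughly, add dye and beads without washing, and record live cells, dead cells and EGFP.

Calculate live cells per well as live events divided by bead events, multiplied by beads added. Average the triplicates, plot log counts against time, and compare ED9 and isotype slopes over the exponential phase, paired by occasion. If isotype tracks medium and ED9 consistently gives a shallower curve, you can conclude that ED9 reduces net growth of these receptor-bearing cells. More dead cells would point to a contribution from killing, while preserved viability would suggest slower cycling, which EdU could confirm. Overlapping curves would mean no detectable effect at this dose.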